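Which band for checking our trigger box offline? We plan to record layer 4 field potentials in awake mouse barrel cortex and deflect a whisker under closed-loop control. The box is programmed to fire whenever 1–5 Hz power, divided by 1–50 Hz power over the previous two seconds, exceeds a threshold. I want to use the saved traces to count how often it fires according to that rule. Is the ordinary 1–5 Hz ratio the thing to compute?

Yes, compute the ordinary 1–5 Hz ratio. That band falls short when you predict single-trial whisker responses in awake mouse barrel cortex, where tuning it per recording raises held-out variance explained by about half. You are checking whether a device follows its programmed rule, so the rule defines the correct band, whatever higher frequencies reveal about the brain. Take the two seconds before each trigger, divide 1–5 Hz power by 1–50 Hz power using the box's spectral settings, and report the fraction of triggers for which the ratio exceeds your threshold.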